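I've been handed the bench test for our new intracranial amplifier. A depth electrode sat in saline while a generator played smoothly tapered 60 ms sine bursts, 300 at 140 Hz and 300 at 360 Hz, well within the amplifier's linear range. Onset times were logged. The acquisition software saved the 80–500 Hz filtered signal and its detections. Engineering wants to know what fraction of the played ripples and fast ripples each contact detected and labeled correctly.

My first question is whether the filtered signal is enough. In a patient it wouldn't be. The brain produces brief gamma bursts whose broad spectra reach above 80 Hz, and once filtered they look like ripples. I would need the wideband recording, a peak search starting well below 80 Hz, and a separate gamma count.

But this source played only 140 and 360 Hz. A tapered 60 ms burst spreads a few tens of hertz to either side, leaving both peaks comfortably inside the passband and away from the 250 Hz split. There are no slower bursts to be mislabeled. I can measure the saved signal in the ordinary way, and I have no reason to request another recording.

1. I'll align the generator log with the recording clock and fix a matching tolerance before scoring anything.

2. On each contact, I'll pair every played burst with at most one detection. Unpaired bursts are misses, and unpaired detections are false alarms.

3. For each paired detection, I'll cut 100 ms of filtered signal centered on its envelope maximum, taper it and compute the power spectrum. Resolution on the order of 10–20 Hz is ample for frequencies 220 Hz apart.

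4. I'll take the largest peak between 80 and 500 Hz, calling it a ripple below 250 Hz and a fast ripple otherwise.

5. I'll compare those labels with the log. For each burst type, the detected fraction is the number paired divided by 300, and the fraction both detected and correctly labeled is the number with the right label divided by 300.

6. I'll tabulate both fractions by contact with binomial confidence intervals, and list false alarms per minute beside them.

The report will state the two frequencies and the burst length, so engineering knows which conditions the figures cover.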